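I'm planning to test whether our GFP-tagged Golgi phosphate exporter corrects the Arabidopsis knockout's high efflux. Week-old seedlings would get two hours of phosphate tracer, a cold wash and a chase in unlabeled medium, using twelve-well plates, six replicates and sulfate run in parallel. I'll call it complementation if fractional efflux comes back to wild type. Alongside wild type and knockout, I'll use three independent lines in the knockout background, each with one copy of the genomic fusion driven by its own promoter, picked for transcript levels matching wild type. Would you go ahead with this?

The tracer first has to enter the seedlings, and the knockout may take up a different amount in two hours than wild type does. That would distort raw released counts, but fractional efflux scales release to what was loaded. Some label will remain on the surface and in cell walls, where it could pass for export. The cold wash removes much of that, and I see no reason for the remainder to make transgenic seedlings look rescued while their parent knockout stays high.

Inside the cell, phosphate can enter organic compounds, move to the vacuole or shoot, or reach the Golgi in nucleotide sugars and be liberated during glycosylation. An exporter returning it to the cytosol would keep it from being secreted, so high efflux in the knockout makes sense. Differences among these pools would complicate a claim about transport rate, but your claim is only that the fusion reverses the mutant phenotype, and restored partitioning would be part of that reversal.

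Once released, tracer could be taken up again, although unlabeled phosphate in the chase competes with it, and every genotype gets the same medium. It could also escape through damaged or generally leaky roots, which the parallel sulfate measurement would expose. Six replicates give a reasonable view of handling variation, with wild type and knockout defining the gap in the same experiment.

That leaves whether a normal value could come from something other than a working fusion. Overexpression could conceal a weak protein, but single copies, the native promoter and matched transcript levels make that unlikely. An insertion effect would hardly recur in three independent lines. The lines were also picked by expression, so the efflux result is not built into their selection.

I would go ahead as planned, and call it complementation if the three lines return to wild-type fractional efflux while the knockout remains high.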